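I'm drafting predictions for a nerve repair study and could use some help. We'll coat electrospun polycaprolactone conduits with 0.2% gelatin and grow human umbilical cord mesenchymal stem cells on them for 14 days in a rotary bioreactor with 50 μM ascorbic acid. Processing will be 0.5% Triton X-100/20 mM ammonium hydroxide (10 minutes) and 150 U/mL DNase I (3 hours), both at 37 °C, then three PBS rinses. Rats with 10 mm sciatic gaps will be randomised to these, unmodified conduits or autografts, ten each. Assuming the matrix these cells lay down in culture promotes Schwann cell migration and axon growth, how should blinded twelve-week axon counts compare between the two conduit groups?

The prediction depends on whether useful matrix remains on the conduit after the cells are removed. Fourteen days with ascorbate should give an assembled network of collagen and fibronectin, with associated laminin and proteoglycans. To erase its benefit, processing would have to strip or inactivate most of that network.

That is unlikely with this treatment. Triton X-100 is a nonionic detergent that dissolves membranes while largely sparing insoluble protein fibrils, and ten minutes in 20 mM ammonium hydroxide is a brief exposure of the kind routinely used to prepare cell-derived matrix. DNase digests DNA, and PBS removes mainly soluble material. Some glycosaminoglycans and loosely bound growth factors will be lost, but the adhesive framework, entangled among the electrospun fibres, should remain.

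On your assumption, that framework will help Schwann cells enter from the stumps and support axons sooner than bare polycaprolactone, which is hydrophobic and offers few adhesion cues. Rats can regenerate across a 10 mm gap through a plain tube, so expect axons in both groups. Such repair is usually still well short of an autograft at twelve weeks, leaving room for improvement. The size of the gain, and whether ten rats per group resolve it statistically, will depend on the matrix's potency and variation between animals.

Predict higher twelve-week axon counts in the matrix-coated conduits than in the unmodified ones, at matched mid-conduit and distal levels, with the coated group moving toward the autograft result.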